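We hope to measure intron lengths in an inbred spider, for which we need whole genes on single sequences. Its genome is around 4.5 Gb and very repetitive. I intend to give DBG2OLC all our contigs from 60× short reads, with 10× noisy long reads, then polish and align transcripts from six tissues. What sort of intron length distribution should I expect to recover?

Your measurement depends on long unbroken stretches, yet they'll be joined using tags that nobody has checked for uniqueness. Where one tag belongs to many sites, the next piece becomes uncertain and chains tend to end early.

The tags here are short-read contigs, and those with excess depth are probably collapsed repeats that mislead DBG2OLC about which reads overlap. Breaks are more likely to interrupt long introns than short ones, so I'd expect your distribution to lean short. You might conclude that the genes are more compact than they are.

Before assembling, display contig depth against length and find the single-copy band among the long contigs. Keep only those above about 300 bp, starting with a depth range of 0.5 to 1.5 times its midpoint. That can cost around 40% of the input bases and still produce a bigger, less fragmented genome. Some repetitive introns will remain missing either way. Run the unfiltered set with the same parameters, compare N50, total length and intact genes, and take your measurements from the better assembly.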